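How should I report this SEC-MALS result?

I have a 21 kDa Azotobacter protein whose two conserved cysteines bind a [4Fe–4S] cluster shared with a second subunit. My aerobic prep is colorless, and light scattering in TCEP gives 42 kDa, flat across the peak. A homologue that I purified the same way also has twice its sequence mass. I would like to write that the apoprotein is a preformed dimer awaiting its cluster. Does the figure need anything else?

Strip the protein of metals and measure it again. Leave an aliquot overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0. A quick EDTA wash may not do the same job.

A metal picked up during expression or purification can join the cysteines meant for the cluster, making an entire prep dimeric. Zinc would add no color and would survive TCEP. MALS weighs that dimer correctly without revealing what holds it together, and your homologue may carry the same contaminant.

Inject stripped and untreated samples at equal concentrations onto the same calibrated column, in degassed reducing buffer. A drop toward 21 kDa points to a metal bridge.

Next, change the bridging cysteines to alanine and confirm the fold by CD or NMR. If this variant is monomeric with or without chelation, you have located the bridge. Should there be another cluster site, delete it separately to see whether the shared site is enough.

Then clear the chelator from the stripped monomer and reconstitute overnight without oxygen, using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and reinject. Look for colored dimer and colorless unloaded monomer, and do not be surprised if only about half converts. The variant should remain monomeric.

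Assay iron and acid-labile sulfide promptly, since bridging clusters can decay within hours even anaerobically. Provided only dimers carry cluster, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the fraction of protein in dimers. Subtract any clusters bound elsewhere to estimate bridging occupancy.

If everything agrees, report an apo monomer that dimerizes on cluster binding. A dimer that withstands both mutation and verified metal removal probably has a true interface. This approach rests on one protein in vitro, with the metal only inferred, so get elemental analysis before and after stripping.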